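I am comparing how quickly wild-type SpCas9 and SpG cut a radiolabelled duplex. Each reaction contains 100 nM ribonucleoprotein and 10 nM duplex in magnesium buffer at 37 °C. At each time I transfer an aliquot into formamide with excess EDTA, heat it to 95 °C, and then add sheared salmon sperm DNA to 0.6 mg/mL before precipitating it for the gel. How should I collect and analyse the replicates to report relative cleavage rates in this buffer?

An ordinary single-turnover analysis will do. Sheared genomic DNA causes trouble when it is present while Cas9 is searching for its target, since it can then lower the wild-type plateau and silence PAM-relaxed variants far more than an equal mass of plasmid would. Your salmon DNA goes in after chelation and heat denaturation. Cutting has already ended, so the carrier cannot affect the kinetics and needs no titration.

1. Incubate each ribonucleoprotein with equimolar duplex until product stops increasing. Use that endpoint to estimate the active fraction, which may be only about half.
2. Match the active concentrations of the two enzymes, keeping both in excess over the 10 nM duplex. Use the same guide and substrate stocks throughout.
3. Warm the components, start the reaction by adding enzyme, and withdraw aliquots at about 5, 10, 20 and 40 seconds, then at widening intervals until the signal levels off. If most cutting precedes your first sample, use a quench-flow instrument.
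4. Stop and precipitate the samples as you do now. Carry a no-enzyme control through the same workup.
5. Run a denaturing gel and image it without saturating the bands. After subtracting background, calculate Y = product/(product + uncut substrate) for each lane.
6. Fit Y = A(1 − exp(−kt)), allowing both A and k to vary. Add a second exponential only if the residuals show a reproducible slow phase.
7. Run three independent reactions per enzyme, and report each rate and amplitude with its uncertainty. Divide the SpG rate by the wild-type rate, comparing fast phases if both curves have two.

That ratio is the comparison you want for this guide, duplex and buffer.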